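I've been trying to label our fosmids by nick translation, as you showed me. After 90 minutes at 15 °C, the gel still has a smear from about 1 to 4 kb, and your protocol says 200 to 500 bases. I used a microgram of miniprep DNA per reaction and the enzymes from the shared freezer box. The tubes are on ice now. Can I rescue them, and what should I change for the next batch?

Yes, they should be rescuable. A smear at 1 to 4 kb means too little DNase I cutting, most likely because the shared enzyme has lost activity.

Add fresh DNase I at the protocol amount, or another dose of fresh enzyme mix, and return the tubes to 15 °C. Try one tube first if you have several. Every 20 to 30 minutes, put it on ice and run about 100 to 200 ng on a 2% gel, heating the aliquot at 95 °C for three minutes and chilling it first, since nicked duplex DNA looks longer than its strands really are. Check your current sample this way too, if you hadn't denatured it. When most of the smear is at 200 to 500 bases, add EDTA to about 20 mM and heat at 65 to 70 °C for ten minutes. If you have already added EDTA, clean up the DNA and set it up in a fresh reaction instead.

For the next batch, I would change these things in order:

- Titrate a fresh DNase I stock, trying the protocol amount and three and ten times as much for 90 minutes. Dilute it just before use, keep it cold and don't vortex it.
- Clean up the DNA, because minipreps can carry over salt, ethanol and EDTA. Treat with RNase, precipitate, wash with 70% ethanol and dissolve in 10 mM Tris.
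- Measure the DNA by Qubit or on a gel, since leftover RNA inflates absorbance readings.

To tell enzyme trouble from dirty DNA, run a template that has labelled well before alongside your fosmid, using the old enzymes. If both stay long, blame the enzymes or buffer. If only yours does, it's the prep.

If the size comes right but the probe is dim, replace the polymerase I too, or switch to a commercial nick translation mix. Remake anything that ends up mostly below 100 bases, as overdigestion can't be undone.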